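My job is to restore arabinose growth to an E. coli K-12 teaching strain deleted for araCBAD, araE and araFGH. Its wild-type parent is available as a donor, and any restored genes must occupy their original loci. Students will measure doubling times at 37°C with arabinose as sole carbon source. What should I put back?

Glucose repression is the usual worry, but this medium contains no glucose. I pause instead over supplying a transporter along with enzymes, since boosting an already adequate step can lower output. In Pseudomonas taiwanensis carrying a XylE-containing xylose module, araE can hinder growth that araCBAD alone supports, probably through excessive expression. Findings vary between labs, so there I would compare both constructs before boosting uptake.

That trouble needs a transporter that is surplus or expressed at a level unsuited to its host. Mine will be back at its own locus in its own species, with both dedicated uptake systems otherwise missing. I will restore araCBAD and araE with their native promoters, confirm the loci by PCR, and measure growth as usual.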